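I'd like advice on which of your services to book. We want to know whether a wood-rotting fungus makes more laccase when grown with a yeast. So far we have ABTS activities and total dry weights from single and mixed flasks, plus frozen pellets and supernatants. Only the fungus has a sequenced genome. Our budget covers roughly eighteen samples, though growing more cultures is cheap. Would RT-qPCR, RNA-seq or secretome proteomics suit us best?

Of the three, I would book RT-qPCR, but first check your ABTS results per millilitre, which already show whether mixed flasks yield more activity. Don't divide by total dry weight, because that includes yeast. If you mean more laccase per amount of fungus, the missing measurement is fungal biomass, and fungus-specific DNA qPCR on your pellets should come first. Calibrate it against weighed pure mycelium.

If laccase activity plateaus with biomass, a fungus that merely grows less with yeast will look stimulated per gram. Since cultures are cheap, check by growing it alone to a range of final biomasses, keeping substrate and harvest time fixed, and compare mixed flasks with that curve at the same fungal biomass.

- RT-qPCR shows whether the fungus increases laccase transcription and needs only its genome. Cover the laccase gene family, normalize to two or three validated fungal reference genes, and confirm that yeast alone gives no signal.
- Secretome proteomics is better for identifying which laccases reach the medium, although the unsequenced yeast complicates assignments.
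- RNA-seq is better for exploring the mechanism once the effect is established, but yeast reads consume some depth.

I would grow fresh cultures and spend the eighteen samples on fungus alone and coculture, in triplicate, at three times spanning the rise in activity. Transcripts often peak before the enzyme does. Snap-freeze the mycelium and keep part for DNA. Your existing pellets are suitable for RNA if they were frozen promptly and kept at minus 80 °C.

Before booking, repeat a few ABTS assays with catalase to exclude peroxidase activity, and mix fungal and yeast supernatants to check for effects on the assay itself.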